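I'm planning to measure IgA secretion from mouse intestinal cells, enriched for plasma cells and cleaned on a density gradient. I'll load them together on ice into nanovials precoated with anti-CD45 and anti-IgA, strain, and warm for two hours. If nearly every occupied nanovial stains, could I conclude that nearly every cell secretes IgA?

Not yet, because your cells and all their capture surfaces start in one suspension. When a product can move before it is read, its final position overstates how many cells make it. Plant biologists meet this when a red reporter protein passes into neighbouring root cells, which then seem to express the gene.

Your nanovials could likewise collect IgA from their neighbours and make silent cells look active. That happens with human IgG plasma cells, even on ice. For mouse IgA it's a suspicion, so compare empty nanovials from your tube with some that never met cells.

For IgG, the remedy is about 25 µg/mL soluble anti-IgG, given to the cells before loading and washed out before warming. Try unconjugated anti-IgA at that starting dose, with two cold rinses to remove it. It should dim the empties and spare the bright population. Also start with 30 minutes of secretion, and extend only after a time course, since saturation hides differences between cells.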